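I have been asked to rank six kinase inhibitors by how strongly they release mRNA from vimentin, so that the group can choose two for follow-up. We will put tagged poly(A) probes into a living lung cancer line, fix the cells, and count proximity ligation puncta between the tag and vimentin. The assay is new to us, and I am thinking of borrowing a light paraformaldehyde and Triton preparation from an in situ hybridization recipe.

Ranking decreases takes a healthy baseline. In A549 cells, 1% paraformaldehyde with Triton gives fewer puncta than methanol with acetone, even in microtubule-stabilizing buffer, and I expect the same here. Probe volume and vimentin staining look alike under both, so I must judge fixation by the ligation signal. If the solvents deposit some RNA on filaments, my counts would overstate contact, so I will report puncta per probe volume relative to vehicle. Every well gets 10 minutes of cold methanol, then 2 minutes of cold acetone.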